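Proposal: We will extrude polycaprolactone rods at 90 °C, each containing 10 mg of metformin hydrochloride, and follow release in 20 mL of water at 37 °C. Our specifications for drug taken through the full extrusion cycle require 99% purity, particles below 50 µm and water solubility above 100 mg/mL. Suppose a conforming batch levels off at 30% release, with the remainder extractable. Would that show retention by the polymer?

Review: A plateau from a melt-processed salt raises the question of whether the liquid has simply run out of capacity. That can happen with octenidine dihydrochloride, which may dissolve poorly after heating to about 220 °C, so that water understates what its carrier can release.

For the same trouble to arise here, the processed drug's solubility would have to approach the concentration in the vessel. Complete release gives only 0.5 mg/mL, and sink conditions call for 1.5 mg/mL. Your figure of 100 mg/mL already describes drug that has been through the heat, so the water is nowhere near full. You could attribute the plateau to the rods, and plain water is the right medium to use.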